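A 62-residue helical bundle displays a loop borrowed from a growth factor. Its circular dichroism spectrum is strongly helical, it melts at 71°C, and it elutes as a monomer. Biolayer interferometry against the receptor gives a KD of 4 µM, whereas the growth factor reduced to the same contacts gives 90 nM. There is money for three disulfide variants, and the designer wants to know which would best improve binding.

Start with what the sensor sees. Divide the molecules into unfolded ones, U, folded ones with misaligned helices, M, and binding-competent ones, C. The competent fraction is f = C/(U + M + C). Only C binds, but the concentration axis counts everything, so apparent KD = intrinsic KD/f.

A melt reports U against M + C. It therefore allows f to be tiny in a fully folded sample. Taking 90 nM as a rough intrinsic KD gives f = 90/4000, or about 0.02.

If contacts stay unchanged, a crosslink improves affinity by f(new)/f(parent). Removing U gains almost nothing, but converting M to C could gain about fortyfold. Since helices are stiff, fixing their far ends can realign the loop, sometimes better than a local tie.

The three variants should therefore differ in location. Join the far ends of the loop-bearing helices in one, bridge the graft junctions in another, and tie the loop to the remaining helix in the third. Require Cβ separations of 3.5–4.5 Å and χ3 near ±90°. This mechanism is inferred from little evidence and cannot name the winner, so rank the monomers by measured KD and off-rate beside the parent.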